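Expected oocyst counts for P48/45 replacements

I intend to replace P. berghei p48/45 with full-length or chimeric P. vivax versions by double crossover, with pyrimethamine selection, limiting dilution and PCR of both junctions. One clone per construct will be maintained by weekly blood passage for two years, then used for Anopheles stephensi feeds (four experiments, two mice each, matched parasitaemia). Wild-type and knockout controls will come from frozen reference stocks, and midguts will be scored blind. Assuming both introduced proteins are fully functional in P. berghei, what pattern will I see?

P48/45 is needed for male gametes to fertilise females, so oocyst counts report its function only if the line still makes fertile gametocytes. Blood passage selects solely for asexual growth. Mutants that stop investing in gametocytes, for example through loss of ap2-g, grow faster and can take over a P. berghei line within months. Your replacements will undergo about 100 passages without mosquito transmission, while the frozen controls escape that selection.

You will therefore probably see abundant oocysts from wild type, none or very few from the knockout, and reduced or absent oocysts from one or both replacements, even though both proteins work. The extent is unpredictable, and the two lines may deteriorate differently, mimicking a difference between full-length and chimeric proteins.

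A clone could also be atypical from the outset, and one clone per construct would not reveal that. However, freshly derived clones usually transmit, so this is a much smaller risk than two years of selection against sexual development. Matching parasitaemia does not match gametocyte numbers, junction PCR will still look correct, and repeated, blinded feeds will simply reproduce the defect.

Freeze the clones as soon as they are genotyped, ideally two independent ones per construct, and feed from low-passage stocks alongside comparably passaged controls. Check gametocytaemia and exflagellation before each feed. Handled that way, both functional replacements should give counts close to wild type.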